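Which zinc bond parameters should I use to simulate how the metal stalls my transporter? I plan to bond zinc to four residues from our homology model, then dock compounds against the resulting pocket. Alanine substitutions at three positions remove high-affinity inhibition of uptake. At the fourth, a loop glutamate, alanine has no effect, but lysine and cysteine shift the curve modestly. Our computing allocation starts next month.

Settle the fourth ligand before choosing parameters. If that glutamate is misplaced, a bond will hold its loop in the wrong position, and every docking run will inherit the error.

The alanine result shows that inhibition does not need this side chain. Some real ligands are dispensable, but your other substitutions cannot show that this is one. Lysine has electrostatic effects at a distance, and cysteine may bind zinc where glutamate did not.

Spend the month this way:

1. Inspect different conformations for other water-accessible candidates near the three supported residues.
2. Make their alanine mutants and confirm surface expression and uptake. Titrate submicromolar to millimolar zinc beside wild type and one of your insensitive mutants.
3. Search for zinc-bound structures, including close homologues, and measure the candidates' distances to the metal.
4. Simulate without imposed zinc bonds first. Enforced geometry cannot validate itself, and even a freely stable contact is only plausible.

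Results on this question vary between labs, so use these checks to judge your own site. If it stays unresolved, dock against several alternative pockets and label them provisional.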